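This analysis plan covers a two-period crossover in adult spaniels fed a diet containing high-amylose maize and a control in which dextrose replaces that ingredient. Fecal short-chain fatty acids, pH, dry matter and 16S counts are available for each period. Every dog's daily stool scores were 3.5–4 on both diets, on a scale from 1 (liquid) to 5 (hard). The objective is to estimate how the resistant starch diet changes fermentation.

The natural first choice is a direct comparison of the two diets within dogs, and we will use it. That comparison misleads when a sugar-rich control, around 45% dextrose, causes diarrhea, probably osmotic. Illness can then raise pH, depress fatty acids and shift bacteria, imitating a starch benefit even where tolerated diets would scarcely differ. Reports are inconsistent across laboratories, so tolerance has to be checked in each trial's own records. Here, stools were well formed throughout both periods, and the control stands.

1. We will summarize stool scores and dry matter by diet.
2. We will divide each wet fatty acid concentration by its sample's dry matter fraction.
3. We will model fatty acids and pH with diet and period as fixed effects and dog as a random effect.
4. We will test bacterial taxa under the same design, controlling the false discovery rate.

Differences will be reported with 95% confidence intervals and interpreted as effects of the high-amylose diet relative to the control.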